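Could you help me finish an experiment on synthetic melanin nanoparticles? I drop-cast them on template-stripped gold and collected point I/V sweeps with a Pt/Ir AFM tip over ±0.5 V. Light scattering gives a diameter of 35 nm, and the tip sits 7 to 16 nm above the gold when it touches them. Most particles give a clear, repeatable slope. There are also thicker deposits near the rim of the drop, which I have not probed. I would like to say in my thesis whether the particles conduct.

Most people would first point out that tunnelling dies away within a couple of nanometres and credit the current to melanin. However, tip–substrate leakage can produce similar curves on insulators up to about 20 nm high, even when they are dry. All your contacts fall in that range. The 35 nm diameter does not help, because the actual gap is what matters.

Findings vary between groups, and some see almost nothing through just 2–6 nm of material. Nobody has established why, so test your own microscope as follows.

1. Put insulating vaterite and conducting gold particles on separate pieces of your substrate, spanning the heights of your particles and rim deposits. These references are the most important addition.

2. Dry them and the melanin overnight under vacuum. Measure all three in a dry atmosphere with identical settings and tip type.

3. Take about 100 sweeps on bare gold to learn the largest conductance you can register.

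4. Find particles in non-contact mode, raising the tip between points. For each sweep, save h = z(tip in contact) − z(substrate).

5. Fit G = dI/dV near zero bias and plot G against h for all three materials.

6. Set the cutoff where vaterite has dropped to the noise while gold stays high, and interpret only melanin points above it. If tall vaterite still passes current, look for adsorbed water or contamination.

7. If no single particles qualify, probe the rim. Choose regions whose topography is smooth and continuous, since badly connected grains can make a conductor look insulating.

Conduction in those regions would support, without proving, conduction in single particles. If you have only points below the cutoff, write that current was detected but was indistinguishable from leakage, leaving the question open. Neither outcome gives an absolute conductivity or tells you what carries the charge.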